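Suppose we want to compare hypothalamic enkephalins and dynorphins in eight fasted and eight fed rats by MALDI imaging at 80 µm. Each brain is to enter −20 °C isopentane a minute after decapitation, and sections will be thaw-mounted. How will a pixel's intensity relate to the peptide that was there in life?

Write signal = living amount × surviving fraction × detection efficiency.

This preparation gives many intact peptides a half to a sixth of the signal obtained after heat stabilization. Living amounts are independent of preparation, and fragments rise, so the failing term is most likely survival against peptidases. Cold pauses enzymes, whereas heat permanently disables most. Hence heat fresh brains to 95 °C, then freeze.

For 80 µm, first image heated and frozen-only hemispheres together, matching their delays. If heating blurs the anatomy, coarsen the pixels. If parents rise, fragments fall and anatomy holds, heat all sixteen brains and keep 80 µm.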